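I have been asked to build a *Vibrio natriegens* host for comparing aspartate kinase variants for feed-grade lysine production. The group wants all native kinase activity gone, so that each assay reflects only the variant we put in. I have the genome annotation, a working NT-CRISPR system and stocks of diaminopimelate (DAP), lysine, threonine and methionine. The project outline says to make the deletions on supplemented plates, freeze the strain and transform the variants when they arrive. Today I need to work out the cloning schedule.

What would that frozen strain live on? Without aspartate kinase it cannot make DAP for its wall, and added DAP does not appear to rescue this species, possibly because it is poorly imported. The early deletions would go well while other isozymes covered for them, and then I would probably stall at the last. Richer plates or a switch to allelic exchange are unlikely to help. So I need a working kinase gene on a plasmid before the last native one goes.

1. I will list all the kinases and decide which goes last. There are at least four, counting the bifunctional ThrA and MetL.
2. Before that round, I will introduce a curable helper that constitutively expresses a kinase known to be active. Its origin and marker must be compatible with the editing plasmid.
3. I will check that the helper carries neither the guide target nor the deletion's homology arms, so that it escapes editing.
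4. I will make the final deletion on ordinary salt-supplemented medium, selecting for both plasmids. Alongside it, I will edit an empty-vector strain on DAP and the three amino acids. Getting deletions only with the helper would point to failed feeding rather than failed editing.
5. I will use PCR from outside the arms and sequencing to confirm that every chromosomal kinase gene is gone. Patching for DAP dependence would miss my mutants, since the helper covers that need.
6. I will cure the editing plasmid, introduce each variant and only then cure the helper. After that, I can drop antibiotics and measure retention over as many generations as a production run takes.

The evidence for this concern is only failed constructions in one background. Uptake is unmeasured, and my workaround is borrowed from standard essential-gene practice. If the group insists on an empty host, I will first switch off a tightly regulated kinase copy in the mutant and compare growth across DAP concentrations, with lysine, threonine and methionine present.

The helper goes at the top of the schedule.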